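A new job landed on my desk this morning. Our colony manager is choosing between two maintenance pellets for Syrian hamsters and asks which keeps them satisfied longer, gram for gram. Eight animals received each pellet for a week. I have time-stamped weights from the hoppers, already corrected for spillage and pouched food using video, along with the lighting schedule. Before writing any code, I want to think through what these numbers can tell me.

Records like these come from a gut that fills in bursts and drains in between. A hamster may return before the draining is finished, so each pause reflects leftovers as well as the latest meal, plus some waiting that would happen anyway. Minutes per gram of the last meal would therefore flatter whichever pellet is eaten in smaller portions.

My first task is to rebuild the running contents. I begin each animal at zero after a very long break. For every bout, I take the square root of the previous closing fullness, subtract k × gap/2, where gap is the time since it stopped eating, and replace any negative answer with zero. Squaring this and adding the grams swallowed gives the new closing fullness.

I need one k for both diets. If x₀ grams are known to clear in time T, it is 2√x₀/T. Otherwise I tune it to predict withheld intervals on our current pellet. Either way, I rerun at 0.5k and 1.5k.

Then I match each complete interval between meals to the fullness at which it began. I split day from night only now, so that the running total is never reset. Within each phase I fit `interval ~ fullness * diet + (1 | hamster)`, allowing individual slopes if the data support them. This separates baseline waiting, the intercept, from delay per gram, the slope. The manager gets both slopes and the predicted pauses at equal fullness.

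The approach rests mostly on rats eating one chow, so I cannot assume it transfers. I will overlay a moving average and compare prediction errors with those from minutes per gram. Whether a pellet ends meals sooner is a separate logistic regression, of meal-ending bouts on fullness. And a pellet that simply drains more slowly could give a steeper slope, which only an independent emptying measurement would reveal.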